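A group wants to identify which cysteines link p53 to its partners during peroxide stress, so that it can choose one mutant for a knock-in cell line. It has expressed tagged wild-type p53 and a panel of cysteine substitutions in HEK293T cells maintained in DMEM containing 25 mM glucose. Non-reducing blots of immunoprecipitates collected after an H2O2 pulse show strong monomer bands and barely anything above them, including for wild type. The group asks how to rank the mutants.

Repeat the panel in cells both grown and treated in 5.6 mM glucose DMEM before ranking anything.

The reason follows from what a band measures. Let C be the fraction of p53 in complexes, f the formation rate constant and r the reduction rate constant. In a simple model,

dC/dt = f(1 − C) − rC,

so C approaches f/(f + r) while peroxide lasts. Removing a linking cysteine lowers f. However, if r greatly exceeds f, wild type and mutant both give nearly zero, and the ranking reflects noise.

Glucose feeds NADPH production, which powers thioredoxin and glutathione, so low-glucose culture should lower r. It can bring peroxide-induced complexes up to roughly diamide levels. Substituting PBS only during exposure does not.

This mechanism is unproven and the supporting blots are few, so first compare wild type in both media, with untreated and 200 µM diamide controls. Pilot overnight and multiday adaptation, harvest early and block thiols before lysis. Once wild type gives clear, reducible bands, rank mutants by loss of those bands relative to total p53.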